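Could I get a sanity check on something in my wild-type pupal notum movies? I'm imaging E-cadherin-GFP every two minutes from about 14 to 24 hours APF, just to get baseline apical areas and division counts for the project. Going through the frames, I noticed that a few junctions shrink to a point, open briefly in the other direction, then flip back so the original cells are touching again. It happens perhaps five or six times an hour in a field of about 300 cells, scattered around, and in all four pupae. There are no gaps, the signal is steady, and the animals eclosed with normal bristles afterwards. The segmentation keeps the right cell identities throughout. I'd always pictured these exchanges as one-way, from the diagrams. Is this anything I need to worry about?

No, this is normal. Reversible neighbor exchanges (T1 transitions) are well described in the wild-type notum. Junction lengths fluctuate with myosin levels, so some shrink to a point, open the other way and then return. The diagrams usually show tissues like the germband, where polarized forces drive exchanges in one direction. A scattered handful per hour, with intact junctions and normal adults, fits healthy tissue.

Your apical areas and division counts are unaffected, so carry on with the same settings. If you later want exchange rates, count reversed and lasting events separately using a fixed persistence cutoff, bearing in mind that two-minute frames will miss the briefest flips.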